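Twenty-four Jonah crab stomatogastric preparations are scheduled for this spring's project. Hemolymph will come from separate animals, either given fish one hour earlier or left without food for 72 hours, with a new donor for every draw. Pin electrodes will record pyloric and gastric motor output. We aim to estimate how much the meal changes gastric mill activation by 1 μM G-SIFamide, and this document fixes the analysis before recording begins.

The comparison will be unpaired, with twelve ganglia randomized to each donor condition and tested once with peptide in hemolymph. Testing both conditions in one preparation would be misleading, because the initial challenge leaves gastric mill activation suppressed through hours of washing. Preserved pyloric excitation conceals this loss and will not be accepted as evidence of recovery. Recordings made after an earlier hemolymph challenge with peptide, or after 10 μM peptide in saline, are ineligible. Earlier treatment with 1 μM in saline is permitted.

A blinded scorer will omit the opening minute of the 15-minute application and grade four 200-second blocks as rhythmic, irregular, or nonrhythmic. Rhythmic blocks must show repeated inferior cardiac bursts of one second or longer, breaks in pyloric cycling, and coordinated gastric activity. Lateral and dorsal gastric alternation is not required, as dorsal gastric timing is inconsistent.

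We will report group differences in rhythmic fraction and long burst count, bootstrapping whole ganglia for confidence intervals. Treating the 96 blocks as independent would overstate the evidence for a still tentative feeding effect.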